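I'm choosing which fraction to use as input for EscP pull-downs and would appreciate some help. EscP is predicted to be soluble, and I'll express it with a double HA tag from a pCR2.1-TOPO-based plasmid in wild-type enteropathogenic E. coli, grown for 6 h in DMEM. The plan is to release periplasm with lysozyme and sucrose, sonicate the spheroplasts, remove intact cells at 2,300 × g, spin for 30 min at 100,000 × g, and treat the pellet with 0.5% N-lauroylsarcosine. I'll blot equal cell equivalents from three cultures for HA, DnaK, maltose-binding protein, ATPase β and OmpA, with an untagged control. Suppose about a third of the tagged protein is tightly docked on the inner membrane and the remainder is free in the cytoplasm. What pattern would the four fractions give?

The main thing that could blur this pattern is aggregation of plasmid-expressed EscP. Small aggregates could survive the 2,300 × g spin, pellet with membranes and dissolve in sarcosyl, mimicking inner-membrane protein without disturbing your markers. However, they would need to hold a substantial share of the EscP to account for a third of the signal. Nothing here points to that, and in your scenario the undocked protein is free. It would matter more if you later used the blot alone to prove docking.

Sonication could also strip off a peripheral protein, but tight docking should largely survive it. Some ATPase β may appear in the cytoplasm because it belongs to the peripheral F1 sector, so that alone would not mean the separation failed.

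With equal cell equivalents, expect roughly two thirds of the HA signal in the cytoplasmic supernatant with DnaK, and one third in the sarcosyl-soluble inner-membrane fraction with ATPase β. There should be little or none in the periplasm with maltose-binding protein, or in the sarcosyl-insoluble outer membrane with OmpA. The untagged control should lack the band. Use the cytoplasmic fraction for the most abundant, detergent-free input. For partners of docked EscP, extract the membranes with a milder detergent, since sarcosyl can disrupt complexes.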